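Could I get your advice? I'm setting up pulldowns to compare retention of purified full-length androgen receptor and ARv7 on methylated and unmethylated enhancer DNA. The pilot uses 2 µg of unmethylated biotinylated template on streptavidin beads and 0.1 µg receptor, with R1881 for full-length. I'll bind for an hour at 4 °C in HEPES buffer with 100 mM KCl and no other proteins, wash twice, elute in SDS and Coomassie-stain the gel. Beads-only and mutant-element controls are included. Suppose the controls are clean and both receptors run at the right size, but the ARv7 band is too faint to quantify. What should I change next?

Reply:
Start with how much protein could possibly be in that lane. You add 100 ng of receptor, and a respectable pulldown might return 10 to 30 percent of it. That leaves 10 to 30 ng even if you load the entire eluate, which is around the lower limit for Coomassie. A perfectly functional ARv7 could therefore give just the band you describe, and a modest difference in recovery could make full-length look much healthier.

Could the DNA be limiting? For a template of a few hundred base pairs, 2 µg is roughly 10 pmol, against about 1.4 pmol of ARv7, so more template is unlikely to transform the signal. Raising the receptor to microgram amounts would darken the band, but it would also use up that excess and risk aggregation or saturation, which could obscure the methylation effect you want to measure.

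ARv7 might really dissociate faster during washing, since it lacks the ligand-binding domain and the dimer contacts that domain supplies. However, it keeps its DNA-binding domain, needs no R1881, and faces only two washes after binding in mild salt. Weakening those conditions would jeopardise your clean controls. Some loss to tube walls is also possible without carrier, but even eliminating it would leave you with very little to stain, and BSA would run awkwardly close to ARv7.

I would keep the binding conditions and switch the readout to a fluorescent western blot, using an antibody against the AR N-terminal domain, which both proteins share. An antibody against the full-length C-terminus would miss ARv7 altogether. Run a dilution series of each input on the same blot, so that you can express retention as a fraction of input within the linear range. Also read the beads-only and mutant-element controls again by western, because a blank Coomassie lane could conceal meaningful background. I think this is very likely to give you a quantifiable band, after which you can move on to the methylated template.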